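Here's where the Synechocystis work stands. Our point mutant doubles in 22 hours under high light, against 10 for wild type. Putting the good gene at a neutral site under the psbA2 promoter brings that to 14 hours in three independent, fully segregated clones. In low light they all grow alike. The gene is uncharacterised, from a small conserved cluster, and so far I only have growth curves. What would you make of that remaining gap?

That's a convincing partial rescue, and my best bet for the gap is expression level. The psbA2 promoter is strong and light responsive, so the dose or timing may be wrong. Agreement among three clones argues against a transformation accident.

I'd consider these causes in order:

1. Expression may be mismatched, or the insertion itself costly. Put the same construct, and separately the empty cassette, into wild type. Slowing with only the full construct suggests excess protein, while slowing with both implicates the cassette or site. Try the native promoter, which may lie upstream of the whole cluster.

2. The mutant protein may compete with the good copy, especially within a complex. Delete the mutant allele in the complemented strain and see whether growth improves.

3. The mutant may carry a second mutation, which all three clones would inherit. Sequence it alongside its actual parent, since laboratory wild types differ.

4. The mutation may lower expression of neighbouring genes if they share its transcript, particularly if it creates a stop. Supplying your gene alone would leave that deficit. Check them by RT-qPCR and supply the whole cluster intact if they're reduced. Normal RNA levels don't rule out reduced translation, so the cluster is also worth trying if the gap remains unexplained.

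The most informative next step is repairing the point mutation at its native locus. A return to 10 hours assigns the whole defect to that change, while a remaining gap points to the background. Compare strains without antibiotics at matched, low densities, because self-shading can hide high-light sensitivity.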